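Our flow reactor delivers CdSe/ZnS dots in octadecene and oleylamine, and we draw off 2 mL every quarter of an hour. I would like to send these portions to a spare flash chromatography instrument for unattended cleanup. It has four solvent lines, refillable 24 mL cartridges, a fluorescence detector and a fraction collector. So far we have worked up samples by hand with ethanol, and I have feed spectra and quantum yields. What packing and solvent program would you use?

Most people would first tee in ethanol and expect the cartridge to catch the precipitate. On nonporous beads that works poorly, because the agglomerates do not attach by themselves and ethanol leaves less oil on the surface. Isopropanol and acetone probably behave likewise.

Your instrument should deliver two liquid phases at loading. With methanol as the carrier, the reactor oil stays separate, spreads over hydrophobic beads and keeps the dots there during washing.

Before programming anything, swirl some reactor output with methanol and beads under an ultraviolet lamp. Proceed when the fluorescence coats the beads instead of drifting as flakes or droplets.

Fill a cartridge with 70–110 μm nonporous glass beads bearing an octadecyl silane coating. Send a dye pulse through the assembled flow path, and record as VE the volume needed to elute 99.5% of the integrated signal. Then program these discrete steps.

1. Equilibrate the cartridge in methanol.
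2. Feed 2 mL of crude alongside methanol at no more than 10 mL/min. The last quarter of the bed should stay dark.
3. Continue with about 2 VE of methanol.
4. Switch to ethanol, the stronger extractant, for only about 0.5 VE.
5. Switch to hexane and trigger collection on fluorescence.

Dot emission at the detector during loading means you should recheck wetting and inject less. Emission during the ethanol step means you should shorten it.

For recovery, divide the product's absorbance times volume by the feed's, using first-exciton peaks corrected for dilution. For removal, dry the waste overnight at 100 °C and divide the residue mass by the crude mass. Follow quantum yield too, and measure remaining ligands by gas chromatography.

Plan on recovering around four fifths in roughly ten minutes, with purity and solvent use resembling one manual precipitation. Experience covers only one formulation, so supervise and assay your first cycles.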